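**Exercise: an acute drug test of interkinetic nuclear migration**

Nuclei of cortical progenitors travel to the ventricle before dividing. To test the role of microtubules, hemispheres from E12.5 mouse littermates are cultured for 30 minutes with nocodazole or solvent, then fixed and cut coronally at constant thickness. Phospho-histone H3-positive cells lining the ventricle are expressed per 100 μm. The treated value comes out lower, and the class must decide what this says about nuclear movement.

Measure the expansion of the ventricular surface, and scale the treated density up by it before drawing any conclusion. At matched section levels, trace the apical curve between two anatomical landmarks, such as the cortical hem and the pallial–subpallial boundary. Then calculate:

s = treated length / control length

Corrected density = s × raw treated density

The reason is mechanical. Progenitors deprived of microtubules become shorter and broader, leaving a thinner wall with more widely spaced cells. If s is 1.25, a plausible value, an unchanged set of mitoses reads as only 80% of control.

This response has not been found uniformly, so verify it by comparing wall thickness and viewing ZO-1 outlines en face in spare tissue. Should mean endfoot area rise by about s², the surface has also spread perpendicular to the cut. The proper multiplier is then s², and the apparent deficit may become an excess.

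Present both densities alongside s and its error, propagating that error into the comparison. A persisting shortfall may reflect failed migration, although only live imaging can distinguish fewer arrivals from slower mitotic exit.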